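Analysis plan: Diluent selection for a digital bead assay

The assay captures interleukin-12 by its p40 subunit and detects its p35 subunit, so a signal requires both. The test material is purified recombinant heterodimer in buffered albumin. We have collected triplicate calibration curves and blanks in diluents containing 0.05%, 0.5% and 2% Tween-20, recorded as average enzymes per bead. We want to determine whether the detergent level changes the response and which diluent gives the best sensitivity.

Differences between diluents will be interpreted as ordinary effects on assay performance, such as altered binding or reduced loss to tube walls. A different interpretation would be needed if the two targets were separate proteins sharing a vesicle membrane. Tween-20 can then inflate the signal, probably by splitting the membrane into more objects that bear both. Our analyte is a soluble molecule with one copy of each subunit, and it cannot be divided into several detectable units. A standard comparison is therefore sufficient.

We will fit a weighted four-parameter logistic curve for each diluent. Its detection limit will be the concentration corresponding to its own mean blank plus three standard deviations. At each calibrator level, we will also report the blank-subtracted response relative to that in 0.05% Tween-20.

We will select the diluent with the lowest detection limit, provided that calibrators in the working range back-calculate to within 20% of nominal and have coefficients of variation below 20%. The choice will be confirmed in a fresh run with additional blanks.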